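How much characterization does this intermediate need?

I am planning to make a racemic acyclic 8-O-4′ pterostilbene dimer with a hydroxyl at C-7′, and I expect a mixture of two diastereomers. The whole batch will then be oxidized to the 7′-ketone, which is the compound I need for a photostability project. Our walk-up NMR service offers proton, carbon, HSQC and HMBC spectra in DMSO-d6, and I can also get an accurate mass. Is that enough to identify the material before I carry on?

Yes, that is enough for your route.

Extra work is needed when someone has to say which of these alcohols is threo and which is erythro. In DMSO-d6, both have an H-7′/H-8′ coupling of roughly 6–7 Hz, so the familiar neolignan rule cannot sort them. A person testing the isomers separately would compare their C-7′ and C-8′ shifts under matched conditions and follow up in acetone-d6.

You are oxidizing everything to the ketone, though. That removes the stereocentre at C-7′, and the threo/erythro distinction goes with it. Since your material is racemic, both diastereomers lead to the same racemic product, and no decision of yours depends on which was which.

Just do the normal identification:

1. Check that the accurate mass fits the formula of the dimeric alcohol.
2. Run the proton and carbon spectra in DMSO-d6. Account for the aromatic and methoxy signals, the remaining alkene and the two oxygen-bearing methines. Two closely spaced sets of signals are normal for a diastereomeric mixture.
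3. Use HSQC to pair the methine protons with their carbons, and HMBC to check the connectivity. In the alcohol, C-7′ appears upfield of C-8′.
4. Look for leftover pterostilbene, other kinds of dimer and residual solvent, and purify if necessary. These could consume oxidant or contaminate your product. There is no need to separate the two alcohols from each other.
5. Record the material as a mixture of diastereomers, with a ratio if the signals are resolved. Calling them major and minor is fine.
6. During the oxidation, follow the disappearance of both alcohols, since diastereomers can react at different rates. Confirm the product by the loss of H-7′ and the appearance of a ketone carbon.

Once identity and purity look right, leave the relative configuration unassigned and take the batch on to the ketone.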